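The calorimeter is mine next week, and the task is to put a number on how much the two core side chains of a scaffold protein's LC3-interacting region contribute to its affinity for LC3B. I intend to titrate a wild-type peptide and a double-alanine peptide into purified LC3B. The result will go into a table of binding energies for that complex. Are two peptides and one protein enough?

I should run the two peptides against LC3B as planned. More would be needed if I meant to call the mutant unable to bind ATG8 proteins and interpret its behavior in cells. Overexpressed LMX1B shows the danger, since its alanine mutant is weakened for LC3B yet binds four other paralogs almost normally. Such a claim warrants a −1 through +8 deletion as well, and all six paralogs.

My table asks only about two side chains and one partner. Deleting ten residues would mix their contribution with that of their neighbors, and other paralogs would describe other complexes.

I will match buffers, measure concentrations carefully, subtract heats of dilution and repeat each titration at one temperature. Removing the aromatic residue may leave the peptide with no useful absorbance at 280 nm, so I will quantify both by amino acid analysis. Then ΔΔG = RT ln(Kd of mutant / Kd of wild type), reported as a lower bound if mutant binding is too weak to fit. I am ordering the two peptides.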